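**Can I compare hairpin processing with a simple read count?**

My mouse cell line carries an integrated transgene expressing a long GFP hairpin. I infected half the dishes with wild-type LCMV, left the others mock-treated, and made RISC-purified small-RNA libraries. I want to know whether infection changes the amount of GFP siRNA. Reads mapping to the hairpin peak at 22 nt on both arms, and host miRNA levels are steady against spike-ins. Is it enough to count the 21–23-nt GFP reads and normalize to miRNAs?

**Best answer**

Yes, that is the right calculation here.

Length alone becomes unreliable in these libraries when you count reads mapping to the virus. LCMV segment ends give rise to plentiful 20-nt RNAs with an untemplated G at the front, apparently with little need for Dicer. They come through RISC purification, and their 21-nt relatives get mistaken for siRNAs. Anyone measuring viral siRNAs should find them by soft-clipped alignment and report them separately.

Your reads, however, come from a GFP transgene in the host genome. Wild-type LCMV contains no GFP, so its terminal fragments enter neither your numerator nor your miRNA denominator.

Align to mouse, virus and hairpin together, counting a read once even if it matches both arms. For each dish, multiply the number of 21–23-nt GFP reads by 1,000,000 and divide by host miRNA reads. Keep GFP reads that begin with G. Then compare infected and mock dishes as biological replicates. Your 22-nt peak supports Dicer processing, and your spike-ins support the choice of denominator.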